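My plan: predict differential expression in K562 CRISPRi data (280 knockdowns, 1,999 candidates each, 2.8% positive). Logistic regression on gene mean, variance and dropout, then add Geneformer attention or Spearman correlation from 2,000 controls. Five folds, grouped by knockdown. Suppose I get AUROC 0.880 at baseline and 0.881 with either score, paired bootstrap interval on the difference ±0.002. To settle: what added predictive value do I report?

The design contains 559,720 knockdown–gene pairs, of which about 15,700 are positive. Grouped folds test prediction for unseen knockdowns. The same genes can appear in training and testing, so the baseline can exploit the tendency of certain genes to be called differentially expressed repeatedly. That is the appropriate competitor for a score claiming pair-specific information.

The main concern is that indirect responses could swamp a small set of direct targets, hiding real regulatory signal. Its size can be estimated. A positive's contribution to AUROC is the fraction of negatives it outranks, so moving typical positives from 0.88 to a perfect ranking gains about 0.12 times their share of all positives. Perfectly recovering 10% of them would add roughly 0.012, well beyond the observed interval. A gain of 0.003 corresponds to perfect recovery of roughly 2.5%, or weaker improvement across more. Sparse direct signal could therefore remain, but substantial improvement in overall ranking could not. Indirect responses are also legitimate positives when the endpoint is differential expression, so this concern does not change the answer.

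A second concern is that pairs sharing a knockdown are dependent, making a bootstrap over individual pairs too narrow. Whole knockdowns should be the resampling unit. Even if correcting this doubled the interval's width, the upper limit would be only 0.005.

The result to report is no detectable added predictive value from either Geneformer attention or Spearman correlation: ΔAUROC = +0.001, with a paired bootstrap interval of approximately −0.001 to +0.003, over a baseline of 0.880. This is an informative null, limiting any gain to about 0.003 for these scores in this logistic model on held-out K562 knockdowns. It does not establish whether either score contains information about direct regulation.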